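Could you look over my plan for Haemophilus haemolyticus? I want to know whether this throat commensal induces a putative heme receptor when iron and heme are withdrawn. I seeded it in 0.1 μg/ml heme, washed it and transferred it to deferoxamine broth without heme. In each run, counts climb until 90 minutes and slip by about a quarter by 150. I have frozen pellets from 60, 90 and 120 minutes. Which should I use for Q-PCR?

Trust none of them yet. In its relative H. influenzae, RNA can be too erratic for Q-PCR even at peak counts, probably because heme reserves run short before cells die. Your modest late decline therefore casts doubt on the earlier pellets too.

Correct the seed culture first. Grow two-hour seeds at several heme concentrations, including 0.1 and 2 μg/ml. The latter is a starting point for sensitive H. influenzae and needs testing in your species. Wash, inoculate your depletion broth at about 2 × 10⁷ CFU/ml, and count every 30 minutes through 180.

Compare total RNA and target yields across independent cultures at every sampling time, including 60 minutes. Check that known iron-responsive genes rise during depletion and fall when iron and heme return, while a control transcript stays steady. Adopt the lowest seed concentration giving sustained viability, reproducible RNA and clear regulation.

Then calculate receptor induction as 2^(−ΔΔCt), where ΔCt is target Ct minus the Ct of a stable reference such as gyrA, and ΔΔCt is depleted minus replete ΔCt.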